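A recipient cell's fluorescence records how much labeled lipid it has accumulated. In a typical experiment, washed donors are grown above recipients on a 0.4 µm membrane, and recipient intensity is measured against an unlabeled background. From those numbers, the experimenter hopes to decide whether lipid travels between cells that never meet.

Signal requires three events: release, passage through the membrane, and uptake. For each carrier, its contribution is approximately the amount released × the fraction passing × the fraction taken up. A zero can arise from any factor, and the middle one belongs to the apparatus. Albumin and exosomes fit through the pores, whereas large microvesicles and lipid droplets may not.

It follows that every insert test of an unknown carrier needs a companion with no membrane. Let labeled donors condition dye-free medium for a day, remove cells at 300 × g for five minutes, and transfer the fresh, unfiltered liquid, including floating lipid. If it is free of donors and labels recipients more than the final wash does, contact is dispensable, whatever the inserts show.

The formats also differ in dose and timing. To vary passage alone, put half of the same medium through a 0.4 µm filter. With background-subtracted signals F for filtered and U for unfiltered medium, the fraction lost is 1 − F/U.

This loss only hints at size. Test adsorption by filtering albumin-bound probe, then examine isolated particles directly.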